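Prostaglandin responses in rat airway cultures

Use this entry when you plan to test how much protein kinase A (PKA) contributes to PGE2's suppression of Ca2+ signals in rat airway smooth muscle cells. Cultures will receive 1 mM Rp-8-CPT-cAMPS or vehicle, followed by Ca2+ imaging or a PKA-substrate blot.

1. Predict phosphorylation and function separately. In cultured human aortic smooth muscle at 20°C, this antagonist weakens phosphorylation without reducing maximal Ca2+ suppression.
2. Run both assays on sister wells, because that pattern is unproven in airway cells. Weaker bands with an intact maximum show that it applies.
3. Record complete PGE2 concentration curves, because saturating doses conceal lost sensitivity.
4. Report the maximum and fold shift, 10^(control pIC50 − inhibited pIC50), where pIC50 is −log10 of the half-maximal molar concentration. Base functional conclusions on these values.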